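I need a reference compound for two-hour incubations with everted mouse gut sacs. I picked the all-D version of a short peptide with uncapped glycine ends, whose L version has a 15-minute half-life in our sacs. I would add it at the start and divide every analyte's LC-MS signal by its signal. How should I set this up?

Those ratios could greatly overstate analyte survival, because your reference may itself be digested. Glycine has no D form, and free glycine ends remain cleavable beside D-residues. Assume only double the L half-life, or 30 minutes: 2^(−120/30) leaves about 6%.

Normalize instead to a standard added after quenching. Labs disagree on how much protection D-substitution gives, so test your candidate with several samples during the first hour. Track losses from each end and from both, as its leading fragment may differ from the L version's.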